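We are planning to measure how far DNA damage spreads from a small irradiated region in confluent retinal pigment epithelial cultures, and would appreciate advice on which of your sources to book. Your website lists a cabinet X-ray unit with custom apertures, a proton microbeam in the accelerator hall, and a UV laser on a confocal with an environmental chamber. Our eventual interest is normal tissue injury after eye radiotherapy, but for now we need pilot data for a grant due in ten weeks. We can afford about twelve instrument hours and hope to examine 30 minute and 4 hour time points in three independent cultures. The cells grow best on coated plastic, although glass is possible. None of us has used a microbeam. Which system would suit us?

Book the cabinet X-ray unit with a custom aperture. It works with your coated plastic, needs little training and delivers ionising radiation at doses relevant to radiotherapy, making it your best chance of three replicates in ten weeks.

I would start with 2 to 4 Gy through a 2 to 5 mm opening in lead, placed as close to the cells as possible, and divide the time this way:

- Spend two hours on setup and radiochromic film dosimetry at the cell plane. You need the edge profile to distinguish biological spread from scattered dose.
- Use three sessions of about two hours, one per culture, each covering both time points with partial-field, sham, whole-field and fully shielded dishes.
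- Reserve four hours for a repeat, or for imaging if that shares the budget.

Moving dishes can reduce distant damage, probably by diluting messengers that cells relay outwards. Leave the 30 minute dishes warm and still in the cabinet until fixation, and ease the 4 hour dishes into a nearby incubator. Your cells may differ, so compare moved and stationary dishes at 30 minutes, each with shams. Treat spread in moved dishes as a possible underestimate.

Stain for γ-H2AX and 53BP1, and plot foci per nucleus against distance from the field edge, marked by film under each dish. Check now that you can resolve foci on your plastic. If you can't, use coated polymer coverslip dishes.

The microbeam becomes the better choice for targeting individual cells or modelling ocular proton therapy, but training and special dishes could consume your twelve hours, so propose it in the grant. The UV laser suits live imaging of repair protein recruitment, although its lesions differ from those of radiotherapy.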